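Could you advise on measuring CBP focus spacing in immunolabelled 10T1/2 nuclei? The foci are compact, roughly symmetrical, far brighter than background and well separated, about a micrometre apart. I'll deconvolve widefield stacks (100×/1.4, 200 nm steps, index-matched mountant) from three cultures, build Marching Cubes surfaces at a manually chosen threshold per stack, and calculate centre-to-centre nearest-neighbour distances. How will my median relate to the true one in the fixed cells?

Let's draw one focus as a hill of fluorescence and slice it at the chosen threshold. A low slice gives a large outline and a high slice a small one, so the threshold strongly affects volume. But we are measuring centres, and the slices of a symmetrical hill share the same centre. Axial blur stretches the hill without moving it, while the matched mountant keeps the depth scale close to correct. Slight asymmetry and 200 nm sampling might move a centre by roughly a few tens of nanometres, in no preferred direction, which barely changes a median near one micrometre.

The threshold could matter more if it changed which hills we count. Merging neighbours or losing dim foci would lengthen the distances. For a roughly random three-dimensional pattern, spacing varies with the inverse cube root of density, so we would need to lose about a quarter of the foci to raise the median by 10%. With well-separated foci far brighter than background, we should have a broad range of thresholds that all recover nearly the same objects.

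Now let's imagine there were no CBP foci. Noise and deconvolution ripples could still produce surfaces, and mixing those with real foci would shorten the spacing. They would be faint, though, and fall below any sensible threshold here. Antibody aggregates can be bright, but we would expect them outside nuclei too, and an occasional one would hardly move the median.

We should therefore expect your median to closely match the true nearest-neighbour median of the labelled foci in the fixed cells, at about a micrometre and, as a rough estimate, within a few per cent. Manual thresholding will change their apparent sizes without appreciably biasing their spacing.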